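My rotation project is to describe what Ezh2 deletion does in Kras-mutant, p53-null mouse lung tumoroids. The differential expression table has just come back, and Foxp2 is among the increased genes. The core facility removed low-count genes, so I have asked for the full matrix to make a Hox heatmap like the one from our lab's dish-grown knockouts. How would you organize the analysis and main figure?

Center the figure on lineage genes such as Foxp2, and expect the Hox rows to be nearly empty. Your dish-grown cells are a poor guide here. Without Ezh2, these tumoroids still carry H3K27me3 at a minority of sites, including Hox and other master-regulator promoters, and their Hox genes stay off, as they do in tumors.

Start with blots of EZH2 and overall H3K27me3. Those tell you whether deletion worked, which Hox silence cannot.

For the second panel, plot absolute Hox and Foxp2 counts by genotype, keeping dishes and tumoroids apart. A row-scaled heatmap can make a few stray reads look like induction. Mark silent genes as unexpressed and omit their fold changes.

For the third, map tumoroid H3K27me3 and check for retention at Hox promoters and loss at Foxp2. If you can sequence sorted tumor cells, list genes increased in both those and tumoroids (log fold change above 0.5, FDR below 0.05) whose peaks shrink by half or more.

Finish by adding EZH2 back. If Foxp2 repression depends on methylation, only the catalytically active enzyme should lower it.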